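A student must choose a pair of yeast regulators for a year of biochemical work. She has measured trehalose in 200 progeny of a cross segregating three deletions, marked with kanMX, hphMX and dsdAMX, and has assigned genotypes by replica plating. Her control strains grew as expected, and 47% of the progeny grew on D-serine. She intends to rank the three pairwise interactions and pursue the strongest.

**Question 1. How could her ranking send her after the wrong pair?**

Two pairs involve the dsdAMX locus, where plate calls can fail much more often than antibiotic calls. With balanced alleles, random symmetric errors at rate e scale those interactions by about 1 − 2e. If e were 0.2, a true interaction of 10 units would appear as 6 and lose to a correctly measured 8.

**Question 2. Do her controls and the 47% rule this out?**

They do not. Controls speak only for their own backgrounds. Anything from 43% to 57% fits equal segregation here, and mistakes in opposite directions leave the total unchanged. Evidence on typical error rates is slim, so she must measure hers.

**Question 3. What should she do before choosing?**

She should PCR-genotype that locus in all 200 assayed stocks. A flanking primer plus cassette and native-gene primers should give allele-specific sizes, with parents and water as controls. Blanks need repeating, double bands need restreaking and a ploidy check, and conflicts need single-colony retests. She should also check each antibiotic locus in about 30 varied strains, typing everyone if errors are confirmed. She then ranks the pairs using resolved genotypes only.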